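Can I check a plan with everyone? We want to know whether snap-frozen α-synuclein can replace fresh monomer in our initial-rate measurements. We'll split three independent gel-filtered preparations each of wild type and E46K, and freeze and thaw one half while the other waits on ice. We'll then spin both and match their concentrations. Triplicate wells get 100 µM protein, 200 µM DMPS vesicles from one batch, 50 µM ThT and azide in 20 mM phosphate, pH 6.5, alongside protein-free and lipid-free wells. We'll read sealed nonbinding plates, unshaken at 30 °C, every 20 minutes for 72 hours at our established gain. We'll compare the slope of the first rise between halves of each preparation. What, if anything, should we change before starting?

Your comparison is between halves of the same preparation, so differences between purifications should largely cancel. Freezing could mislead you by losing protein or creating aggregates. Spinning and then matching concentrations deals with the loss and the larger particles. Small oligomers might survive the spin, but if they change the rate, that is exactly the effect you want to detect.

The fresh half could also change while it waits, although I would expect little to happen on ice during a single freeze and thaw. Vesicle variation is covered by using one batch, and two lipids per protein should leave plenty of free monomer to feed growth from the membrane surface.

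Could the rise come from something other than lipid-induced aggregation? Unshaken, nonbinding plates at low salt should suppress nucleation elsewhere, and your lipid-free wells will show whether they do. The protein-free wells cover dye signal from the vesicles, while sealing and azide address evaporation and microbial growth. Your established gain makes saturation unlikely, and readings every 20 minutes are ample for a rise that takes hours.

E46K may differ from wild type in both speed and ThT brightness, but each variant is compared with itself, so neither difference biases the test. A slower rise need not reach a plateau to give a slope. Later phases could involve other processes, which your use of the first rise largely avoids.

That leaves precision. The triplicates measure well-to-well noise, so your evidence is three paired comparisons per variant. This should reveal a substantial, consistent effect of freezing, though it may not exclude a subtle one.

I would run it as written. Before looking at the curves, just agree how large a difference in slope you could tolerate, and judge the three frozen-to-fresh ratios for each variant against that margin. I am confident that this is a fair test, whichever way the answer comes out.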